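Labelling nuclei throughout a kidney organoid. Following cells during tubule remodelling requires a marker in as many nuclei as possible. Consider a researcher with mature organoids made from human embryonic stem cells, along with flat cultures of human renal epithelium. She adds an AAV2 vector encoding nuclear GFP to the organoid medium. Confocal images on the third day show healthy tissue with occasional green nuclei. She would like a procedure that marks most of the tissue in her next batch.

The customary response is to add more vector, wait longer or make smaller organoids. Each remedy assumes that the capsid suits the cells, and here it may not. AAV2 can miss roughly nine in ten human renal epithelial cells even in a monolayer, where there is no tissue to penetrate. AAV9 tends to do worse. At an equal dose, AAV6 can label nearly the entire monolayer and give fluorescence across most of an organoid. Receptor use may explain the difference, although this is unproven.

The capsid should therefore be decided first.

1. Obtain the same reporter cassette in AAV6 and AAV2, adding AAV9 if desired. Assign monolayers and organoids to each, and reserve untransduced controls.
2. Count a spare monolayer well and dissociated sibling organoids. Calculate volume in mL as cell number × dose ÷ titre, starting at 100,000 vector genomes (vg) per cell. An organoid of 80,000 cells needs 8 × 10^9 vg, or 4 µL of a stock at 2 × 10^12 vg/mL.
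3. Pipette the vector into the medium. Keep organoids whole and in suspension, each in one well of a low-adhesion 96-well plate.
4. Image after 72 hours. Dissociate samples and determine the positive share of live single cells by flow cytometry, with the controls defining background.
5. Inspect the cores of remaining organoids in sections or confocal stacks. Use LTL to identify proximal tubules and PODXL to identify podocytes.
6. Repeat with the final construct, selecting the smallest dose that provides enough coverage without loss of viability or a rise in injury markers.

These checks matter because the evidence is narrow. Monolayer percentages need not hold in organoids, lineages may differ, and toxicity remains possible. Cargo split between two vectors may function in far fewer cells than a reporter marks, and should be assessed over several weeks. Other tissues and delivery in animals require a fresh screen.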